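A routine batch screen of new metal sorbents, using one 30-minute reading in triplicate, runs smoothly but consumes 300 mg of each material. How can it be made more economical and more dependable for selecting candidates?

I would scale down to 10 mg per tube and add a 24 hour reading. A single 30 minute result mixes speed with capacity, so it favors fine powders and can reject good but slower materials. It can also flatter sorbents that transform in solution, such as ZIF-8 with copper, which may capture metal and then release some, even when replicates agree.

1. Dry and sieve the materials alike, since small portions must be representative.
2. Cut the liquid volume in proportion to keep your present dose, and weigh on a balance reading to 0.01 mg. For fine powders, pipetting a stirred suspension is often easier.
3. Run duplicate tubes at both times, using 40 mg altogether.
4. Use a solution resembling the intended water, including competing calcium and sodium, and record final pH to catch precipitation posing as sorption.
5. Include sorbent-free controls and a reference sorbent in every batch.
6. Aim for 20 to 80% removal. Retest anything above 90% at a lower dose, because near-complete removal hides differences.

Rank on 24 hour uptake, using the ratio of the two readings as a measure of speed unless uptake falls. Release does not always occur, so confirm any fall with a time course and powder diffraction before and after exposure. Favor the early reading if your application allows only brief contact. Save triplicates, isotherms and regeneration tests for the best few.

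Before switching, run five previously tested materials at the small scale and compare their 30 minute results. If duplicates differ by more than about 10%, as can happen with coarse beads, move up to 25 mg per tube.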